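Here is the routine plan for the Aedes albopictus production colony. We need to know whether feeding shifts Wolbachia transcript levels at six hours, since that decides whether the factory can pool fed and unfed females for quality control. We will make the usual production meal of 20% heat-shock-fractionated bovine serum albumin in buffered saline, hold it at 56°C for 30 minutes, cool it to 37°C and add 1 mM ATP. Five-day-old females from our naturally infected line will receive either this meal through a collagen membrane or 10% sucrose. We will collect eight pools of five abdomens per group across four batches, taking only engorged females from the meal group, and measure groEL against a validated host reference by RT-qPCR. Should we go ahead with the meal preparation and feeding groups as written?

Could the heating step spoil the meal? I would worry about 20% albumin gelling if it were much hotter, but 56°C is below its main unfolding range in near-neutral saline. Heat-shock-fractionated albumin has already survived warmer processing, and this is the usual production recipe. The ATP goes in after cooling, so heating cannot compromise the feeding stimulus.

Does it matter to me that the meal isn't blood? It would for a claim about natural blood feeding, but the factory needs to know what its own meal does. Likewise, sucrose differs in nutrients and goes mainly to the crop, yet sugar-maintained females are the relevant unfed comparison.

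Could nonfeeders dilute an effect, or the meal contaminate the measurement? Selecting engorged females deals with the first. Purified albumin brings no blood cells and should contribute negligible RNA, which deals with the second.

Might I mistake a host response for a Wolbachia response? Feeding changes many host transcripts, but the reference is validated. The groEL ratio won't separate bacterial abundance from expression per bacterium, though a shift in either would matter for pooling samples in this assay.

Is the replication adequate? Eight pools across four batches gives 8 ÷ 4 = 2 pools per group per batch, allowing comparison within batches. I would expect that to reveal a substantial, consistent shift, with the confidence interval showing how large a difference remains possible.

So would I change anything? No, I would go ahead with the meal preparation and feeding groups as written. I am quite confident that the meal will stay fluid, be taken readily and give the comparison the factory needs, although I can't predict whether groEL will move at six hours.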